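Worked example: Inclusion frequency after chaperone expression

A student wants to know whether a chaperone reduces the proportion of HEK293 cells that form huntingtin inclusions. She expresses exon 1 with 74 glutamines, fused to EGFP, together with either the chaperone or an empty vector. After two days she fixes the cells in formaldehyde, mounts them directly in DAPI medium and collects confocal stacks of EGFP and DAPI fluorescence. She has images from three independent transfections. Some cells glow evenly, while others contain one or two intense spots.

Before counting, establish what produces the signal. When inclusions are detected by immunostaining, their appearance depends on which epitopes are available. One clone may outline a deposit that another fills, and some deposits may go unlabeled. Such experiments call for co-staining against a second epitope.

Here the light comes from EGFP fused to the protein itself. No antibody has to reach or bind anything, so clone choice cannot affect the count. Ordinary scoring is appropriate and proceeds as follows.

1. Confirm that both conditions were imaged with the same settings and that fields were chosen without regard to inclusions. Code the file names so that the scorer does not know the treatment.
2. Identify individual cells from their nuclei, applying one rule throughout for cells cut by the image border.
3. Mark cells as expressing if they contain EGFP signal above the background of untransfected cells. Include those whose only signal is a spot, because an inclusion can take up most of the diffuse protein.
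4. Define an inclusion as a compact focus exceeding fixed size and intensity thresholds. Check these thresholds by eye on a few coded images, then apply them through every stack.
5. For each condition in each transfection, calculate the percentage as 100 × (expressing cells with at least one inclusion) / (all expressing cells).
6. Subtract the empty-vector percentage from the chaperone percentage within each transfection. Report the three differences, their mean and its confidence interval. The transfection is the unit of replication.
7. Check that cell density and the proportion of expressing cells are similar between conditions, since cell loss or poorer expression could also lower the score.

The student can report the outcome as the frequency of cells with visible inclusions of the EGFP fusion. Her existing images are sufficient for that measurement.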